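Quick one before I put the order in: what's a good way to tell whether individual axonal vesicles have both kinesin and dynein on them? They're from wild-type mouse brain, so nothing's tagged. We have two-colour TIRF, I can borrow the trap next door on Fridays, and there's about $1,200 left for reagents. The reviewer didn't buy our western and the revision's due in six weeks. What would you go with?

I'd do two-colour immunofluorescence on isolated vesicles in your TIRF. It gives the per-vesicle answer a western can't, and should take about three weeks.

1. Order mouse anti-dynein intermediate chain (clone 74.1), a rabbit antibody against your kinesin validated for immunofluorescence, and highly cross-adsorbed 488 and 647 secondaries. That will use most of the budget, so borrow secondaries if you can.

2. Float the vesicles through sucrose to remove soluble motors, keeping the salt low. Adsorb them sparsely on polylysine-coated glass, fix in 4% formaldehyde for 10 minutes, quench with glycine and block with 3% BSA. Skip detergent, since the motors are on the outside.

3. Start with primaries at 2 to 5 µg/ml for an hour, then secondaries at 1:1,000 for 30 minutes.

4. Include isotype controls, single-primary samples with both secondaries, and a secondary-only sample to catch endogenous mouse IgG. In parallel chambers, pair each antibody with a membrane dye to show that the spots are vesicles.

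5. Register the channels with multicolour beads and score several hundred spots from each of three preps, excluding clumps. Report kinesin only, dynein only and both, alongside chance overlap measured by shifting one channel. Incomplete labelling means you'll underestimate the double positives.

Pilot each antibody in week one, while there's time to replace it. Brain vesicles aren't all axonal, so either soften that wording or capture them with an antibody against a marker such as synaptophysin, raised in a third species.

If the reviewer wants both motors to be active, film dye-labelled vesicles on polarity-marked microtubules in 1 mM MgATP and count those making sustained runs both ways. That's also your cheap fallback if staining fails, though it gives a lower bound. Double immunogold EM is better if the objection is that one spot could be two vesicles, provided a core can fit you in. I'd skip the trap, since six Fridays will yield few vesicles and small ones are hard to hold. One-way stalls may also reflect only the motors facing the microtubule, so you'd need to lift each one-way vesicle, let it tumble with the trap off and retest it several times.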